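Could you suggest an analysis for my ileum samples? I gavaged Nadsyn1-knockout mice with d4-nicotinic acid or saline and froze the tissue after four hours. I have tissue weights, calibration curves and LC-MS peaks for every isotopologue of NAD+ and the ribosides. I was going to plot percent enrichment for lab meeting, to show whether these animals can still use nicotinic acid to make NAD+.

Plot absolute NAD+ per milligram, because enrichment could stay near zero even if the dose works. BST1 can replace the labeled base of nicotinic acid riboside with the mouse's own nicotinamide, and the resulting nicotinamide riboside becomes unlabeled NAD+ without synthetase.

Subtract the saline mean from the dosed mean for unlabeled, labeled and total NAD+, with confidence intervals. The total tells you whether the pool grew. A mostly unlabeled gain supports exchange if labeled nicotinic acid riboside and unlabeled nicotinamide riboside also rise. Otherwise, leave the route open, since reduced consumption could explain it.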